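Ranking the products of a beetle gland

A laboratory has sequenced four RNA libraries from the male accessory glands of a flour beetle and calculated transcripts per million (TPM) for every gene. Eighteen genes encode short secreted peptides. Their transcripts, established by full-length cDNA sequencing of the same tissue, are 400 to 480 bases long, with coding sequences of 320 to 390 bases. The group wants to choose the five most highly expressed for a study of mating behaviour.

Whole-transcript TPM can overrate a peptide gene when most of its reads come from a long 3′ untranslated region and few from the coding sequence. Such genes need ranking by coding-sequence depth. Here, however, the verified transcripts are about four-fifths coding, so there is no long untranslated region in which reads could accumulate. Ordinary TPM is appropriate.

Average each gene's TPM across the four libraries, sort the eighteen means, and take the top five. Report the spread among replicates so that readers can see whether fifth and sixth place really differ.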